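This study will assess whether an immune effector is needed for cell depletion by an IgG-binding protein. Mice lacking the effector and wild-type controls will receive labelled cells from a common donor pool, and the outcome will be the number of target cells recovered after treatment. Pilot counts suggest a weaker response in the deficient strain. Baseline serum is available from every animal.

The primary comparison will be the genotype gap among mice given identical IgG. An unsupplemented comparison cannot isolate the effector, because its lifelong absence may alter the antibodies with which the agent forms complexes. This could account for the entire pilot difference. We will report baseline IgG and subclasses, but adjustment for total IgG is inadequate because subclasses support very different amounts of depletion.

Genotype, agent or vehicle, and supplementation will be crossed in eight groups, with the four supplemented groups taking priority. One batch of polyclonal IgG will be given a day before transfer, and serum levels will be confirmed at harvest, once deletion is complete.

Within each genotype and IgG condition, depletion will equal 1 − (treated target recovery / mean vehicle recovery). Gaps will carry confidence intervals, and vehicle groups will show whether IgG alone removes cells.

Persistence of the gap will support a direct role. Closure will be reported as "not required under these conditions" and checked by acutely removing the effector from wild-types. Because supplementation could conceal a modest contribution, we will also test a submaximal challenge dose.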